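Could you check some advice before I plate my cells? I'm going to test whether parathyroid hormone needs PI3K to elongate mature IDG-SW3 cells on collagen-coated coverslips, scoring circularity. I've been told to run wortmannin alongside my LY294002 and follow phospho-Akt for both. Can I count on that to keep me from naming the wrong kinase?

Yes, for catching a conclusion that hangs on one drug. LY294002 blocks this elongation and wortmannin doesn't, a conflict you would never see with LY294002 alone. Phospho-Akt then tells you whether inadequate inhibition could explain it.

Use concentration series reaching 25 µM for LY294002 and 1 µM for wortmannin, replenishing the latter. Sample phospho-Akt early and at your endpoint, and adjust dosing until both drugs suppress it throughout. Then read the coverslips. A block by both supports naming PI3K, whereas a block by LY294002 alone means you should pursue an off-target.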